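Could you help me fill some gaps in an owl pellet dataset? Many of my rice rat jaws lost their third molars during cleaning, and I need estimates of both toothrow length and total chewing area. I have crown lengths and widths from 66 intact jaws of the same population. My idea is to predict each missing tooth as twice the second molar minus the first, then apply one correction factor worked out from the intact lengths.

You need two corrections, because one derived from length could push your areas the wrong way. Your formula is the inhibitory cascade, and departures from it can change sign between length and area when widths follow their own pattern along the row. Neither measure is established as the truer size.

1. Multiply length by width to get crown areas for the 66 intact jaws.
2. On those same jaws, calculate D = (M3 − 2M2 + M1)/M1 separately for length and area, and bootstrap a 95% interval for each mean.
3. Estimate each missing tooth as 2M2 − M1 + (mean D × M1), using length values for toothrow length and area values for chewing area. Check the errors on intact jaws held out of the calculation, and exclude filled-in rows from any test of the model.
4. State each correction's direction with its measure. Describe the tooth as generally large or small only if both intervals clear zero on the same side. Otherwise, look at the width ratios.

Evidence on reversals is sparse, so your two corrections may agree. Step 2 will tell you.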